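A wheat line fails its test against bunt fungus when over 10% of its heads are diseased. Lines that pass outdoors can fail after artificial chilling and greenhouse growth, probably because extended cold undermines some resistances. The general point is that a limit of tolerance found under one kind of rearing may not hold under another.

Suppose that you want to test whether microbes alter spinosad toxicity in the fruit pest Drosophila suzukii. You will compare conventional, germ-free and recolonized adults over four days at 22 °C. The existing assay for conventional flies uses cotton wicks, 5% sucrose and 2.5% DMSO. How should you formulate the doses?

Match the parts first.

| Part | Wheat | Flies |
|---|---|---|
| Normal state | Field-grown | Conventional |
| Artificial state | Chilled, then indoors | Germ-free |
| Challenge normally withstood | Bunt | DMSO |
| Possible false verdict | The gene is useless | Microbes detoxify spinosad |

The match is one of pattern only. Breeders can return to the field, whereas your question requires germ-free flies, so you must reduce the incidental challenge.

In D. melanogaster, 2.5% DMSO can kill germ-free adults without killing conventional ones, by an unknown mechanism. In D. suzukii this is a suspicion, but discovering it through a control in the main experiment could cost the whole curve.

Plan on 0.25% for every group, from fully dissolved 400× stocks. First compare that vehicle with solvent-free sucrose for four days, separately by sex, in all three microbial conditions. Survival should match within each, including the recolonized flies. If it does not, lower the solvent and repeat.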